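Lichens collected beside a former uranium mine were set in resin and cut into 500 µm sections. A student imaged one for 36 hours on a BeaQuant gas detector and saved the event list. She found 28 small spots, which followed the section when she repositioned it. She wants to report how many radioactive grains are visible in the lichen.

**1. How do such spots arise?** Radioactive grains produce them, but so can dust and, in sections thicker than about 100 µm, surface air pockets, probably through electrical discharge.

**2. Does following the section prove that a spot is radioactive?** It does not, because pockets travel with the section. Energy spectra cannot reliably settle the matter either.

**3. What should she check?** She should divide the original run into about 25 equal intervals and graph every spot's counts. Grains hold steady, pockets typically rise for hours before levelling off, and dust or electronic artifacts fade. Sparse counts remain inconclusive.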